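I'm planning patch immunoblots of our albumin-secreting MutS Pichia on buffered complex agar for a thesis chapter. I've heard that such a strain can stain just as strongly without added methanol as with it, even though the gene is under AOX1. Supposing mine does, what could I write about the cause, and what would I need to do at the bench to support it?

The customary move is to treat the uninduced patch as the blank and dismiss any color as background or promoter leak. The first label could write off real albumin, and the second asserts a mechanism that two dark patches can't establish.

I can see two possible explanations. Coming off glycerol might partly derepress AOX1, letting enough albumin build up to saturate the stain. Or vapor from nearby methanol plates might induce the cells. Neither is established, so I need to narrow down what I can claim.

First I'll replicate my strain alongside an empty-vector strain on three membranes. One goes on inducing agar, one on a 0% plate beside it, and one on a sealed 0% plate in an incubator with no methanol. Then I'll wash off the cells, develop all three together, and photograph them early and late.

Only color beyond the empty-vector patch counts, since host phosphatases give a faint stain with longer development. If that patch is dark, I have an assay background problem to solve before writing anything.

If only the inducing plate gives signal, I can say that omitting methanol works as a control in my setup. If the neighboring 0% plate gives signal and the isolated one doesn't, I can say the pattern suggests vapor. If the isolated plate gives signal, I can state that staining requires no added methanol, and that this plate is no negative control. Derepression would still get only a "may reflect." If an early gap between plates closes later, I can report saturation, although that doesn't say what switched expression on.

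I'll confirm secreted albumin by Western blot of supernatant, and confine the blot claims to this strain, dense patches and this agar. The chapter will report the pattern against the empty-vector control and offer its cause as a possibility.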